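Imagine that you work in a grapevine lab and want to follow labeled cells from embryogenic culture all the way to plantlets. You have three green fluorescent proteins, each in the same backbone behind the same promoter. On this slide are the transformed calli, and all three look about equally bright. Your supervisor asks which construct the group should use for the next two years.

Pictures like these come from cells making and maintaining a protein in one developmental state, and they only report on that state. In cotton, G3GFP is bright in callus but pale in somatic embryos, whereas sfGFP and Clover stay bright with the same vector and doubled 35S promoter. Fading therefore need not mean an inactive promoter. Grapevine may rank them differently, so regenerate several independent lines per construct, and compare stage-matched embryos at fixed settings with empty-vector background subtracted. If one variant alone fades across lines, suspect that protein. Make your choice after differentiation.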